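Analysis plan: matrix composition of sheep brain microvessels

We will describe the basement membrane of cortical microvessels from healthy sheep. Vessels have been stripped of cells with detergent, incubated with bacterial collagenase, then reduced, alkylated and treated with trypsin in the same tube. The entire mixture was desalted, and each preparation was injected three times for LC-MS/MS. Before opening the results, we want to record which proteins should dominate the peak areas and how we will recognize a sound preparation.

Peak areas arise from whichever peptides are released, ionized and matched, so a few intense peptides can give a poorly covered protein a large total. Collagenase fragments of the collagen IV helix escape a tryptic search. However, the resistant NC1 domains remain in our tubes and probably supply strong signals. We therefore expect collagen IV among the leaders, alongside laminin, although helix loss alone would suggest a minor rank.

We will search with trypsin specificity, exclude cellular proteins, and calculate each share as 100 × protein area / total matrix area, reporting chains and family totals. A sound preparation should show prominent collagen IV, with α1 about twice α2. Our replicates will set the tolerance. Weak collagen IV will prompt inspection of NC1 peptides and a check for undissolved material.

Our provisional guide is the share expected in retinal vessels, roughly an eighth to a fifth. That range has limited support and may not hold in sheep brain. The NC1 explanation is untested, so we will map peak area along each chain.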